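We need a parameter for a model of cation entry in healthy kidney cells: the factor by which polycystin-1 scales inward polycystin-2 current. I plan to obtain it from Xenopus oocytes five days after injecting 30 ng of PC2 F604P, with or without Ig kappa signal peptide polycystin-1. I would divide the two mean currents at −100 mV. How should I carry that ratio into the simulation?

Your ratio would come from F604P, while your model describes normal PC2. Expect a factor below one for that mutant and around two for wild type, so the simulated regulation would run backwards. The mutation probably explains this, though the threefold dose difference could contribute.

Obtain the parameter with 90 ng of wild-type mRNA, with and without polycystin-1. Extend the incubation to seven days of continuous shaking, because on day 5 wild-type PC2 gives no detectable current to put in your denominator.

Include same-age water controls and, for each condition, cells co-injected 1:1 with dominant-negative D643K. Confirm that the current exceeds the water background and is suppressed by D643K. Then use the mean end-of-step currents at −100 mV:

Factor = (PC2 with polycystin-1 − water) / (PC2 alone − water).

The enhancement is known for engineered polycystin-1 in oocytes, so check it before relying on it for unmodified protein in kidney membranes. Enter the day-7 wild-type ratio in your model as a provisional, oocyte-derived value.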